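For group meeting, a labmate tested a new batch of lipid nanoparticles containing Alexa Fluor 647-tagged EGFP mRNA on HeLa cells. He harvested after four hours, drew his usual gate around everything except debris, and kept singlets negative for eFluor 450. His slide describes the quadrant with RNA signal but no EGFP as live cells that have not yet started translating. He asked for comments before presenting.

The caption is premature. By four hours, the particles may have damaged some cells, which then carry plenty of RNA but produce little protein. eFluor 450 can overlook something like half of them, a thinly supported figure he should verify locally.

He should project that quadrant back onto scatter, looking for reduced forward scatter relative to untreated cells. He should then stain freshly treated, unfixed cells with Annexin V and propidium iodide, which miss almost none of this population. Low-scatter, stained events should be presented as damaged or dying. "Not yet translating" is plausible only for the healthy remainder.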